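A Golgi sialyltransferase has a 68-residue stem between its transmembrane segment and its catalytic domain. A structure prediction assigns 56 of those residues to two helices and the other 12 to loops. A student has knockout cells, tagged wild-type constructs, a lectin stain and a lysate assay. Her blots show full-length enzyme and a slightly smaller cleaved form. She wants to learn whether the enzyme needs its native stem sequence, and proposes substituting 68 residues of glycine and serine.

Question 1. Which constructs should she order, and why?

She should order linkers of about 4, 36 and 68 residues. Helices span about 1.5 Å per residue and extended chains about 3.5 Å, so her proposal alters geometry along with sequence. Linkers can fail from excess length as well as from shortness, making the sequence look more important than it is.

Her leading candidate should have 50–60% of the native count. Another estimate is (1.5 × helical residues ÷ 3.5) + nonhelical residues, which gives 24 + 12 = 36. Evidence for these starting points is thin, and the formula matches only maximum reach although flexible chains usually coil. Testing several lengths is how she checks them.

Question 2. What should she measure?

She should express the series beside wild type in the knockout cells, measure cellular product with the lectin, and divide lysate activity by enzyme abundance. The cleaved form belongs in that denominator if it probably retains the whole catalytic domain, since leaving it out can inflate specific activity. She should also compare colocalization with endoplasmic reticulum and Golgi markers. Weak activity with retention in the reticulum suggests a folding or trafficking fault that a different length might correct.

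Question 3. How should she decide whether the sequence is needed?

She should judge from the best-performing linker. One full rescue shows that the sequence is unnecessary for activity under those conditions, even if the other two fail. If none rescues, she should try lengths around the best. Deleting each helix separately and making a soluble stemless enzyme provide cross-checks, and the soluble form may be active even when its anchored equivalent is not.

Rescue may be weaker at endogenous expression, and an active replacement can still be short-lived or assemble poorly. She should test stability with a cycloheximide chase and assembly by co-immunoprecipitating differently tagged copies.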